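Acid lysis is meant to open bacteria so that their proteins can be catalogued by mass spectrometry. It serves well for several species, but in Staphylococcus aureus it gives a much shorter list of peptides than mechanical beating does. The tough cell wall is a possible reason.

Antibody staining is meant to show how much of a protein cells carry. In long-cultured human T cells, much of the receptor TIM-3 lies behind the cell membrane, which antibodies cannot cross. Staining intact cells can therefore suggest a decline while the total is rising.

In each case, a low reading may describe access more than abundance.

**Exercise**

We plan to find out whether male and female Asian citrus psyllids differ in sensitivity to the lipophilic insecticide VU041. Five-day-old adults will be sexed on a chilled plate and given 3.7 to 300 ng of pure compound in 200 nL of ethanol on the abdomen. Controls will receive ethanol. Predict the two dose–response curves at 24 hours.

**Solution**

The treatment is external and its site of action is internal, so anything that hinders entry will be read as low sensitivity. VU041 corresponds to the acid or antibody, the cuticle to the wall or membrane, and mortality to the signal. Both curves should lie near control mortality. We might call the sexes equally tolerant and miss a real difference.

The analogies identify the risk, but cannot supply its size or cure, since our insects must stay whole. You need to know that dissolving VU041 is not enough. Hundreds of nanograms in ethanol do little, whereas a few tens kill about half the insects when a trace of nonionic surfactant is present, probably because delivery across wax improves.

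Keep the solvent and dose range. Dilute 1% Tween-80 in ethanol hundredfold to 0.01%, and use this for the top dose, every dilution and the controls of both sexes.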